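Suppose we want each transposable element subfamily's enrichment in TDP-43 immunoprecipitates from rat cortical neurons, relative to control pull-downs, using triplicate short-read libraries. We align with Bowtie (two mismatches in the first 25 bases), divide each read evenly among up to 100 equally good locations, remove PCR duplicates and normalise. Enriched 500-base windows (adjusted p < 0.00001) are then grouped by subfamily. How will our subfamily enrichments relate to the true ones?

The detail that stands out is the even division of ambiguous reads. A read from one transcribed element may match 50 genomic copies equally well, so each receives one fiftieth of a count, although 49 of them never produced it. Could that create enrichment for a subfamily that TDP-43 doesn't associate with?

For that to happen, substantial read weight would have to cross subfamily boundaries. However, equally good matches are near-identical sequences, and subfamilies are themselves defined by sequence similarity. Most of the misplaced weight therefore lands on other members of the correct subfamily and is gathered up again when the windows are grouped. Splitting also conserves the total, since each read contributes one count however many places it matches.

The control libraries pass through the same procedure. If a subfamily attracts reads simply because it has many copies, it does so in both pull-downs, and the effect cancels in the ratio. A window can only gain excess signal if reads matching its sequence really are more abundant in the TDP-43 immunoprecipitate.

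Some sharing will occur between closely related subfamilies, such as young L1 lineages with long identical stretches. That pulls their values towards each other and can lend a weakly bound subfamily some of its neighbour's signal, but it won't transfer enrichment to unrelated elements. The larger uncertainty is over which individual copy made the RNA, and your question doesn't depend on knowing that.

Your subfamily enrichments should therefore track the true ones well in direction and broad ranking, with approximate magnitudes and some blurring between the closest relatives. Subfamilies strongly associated with TDP-43 should contribute many enriched windows, while unrelated, unbound ones should stay near the control level and contribute few or none. Dividing the reads evenly is a sound choice at this resolution.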